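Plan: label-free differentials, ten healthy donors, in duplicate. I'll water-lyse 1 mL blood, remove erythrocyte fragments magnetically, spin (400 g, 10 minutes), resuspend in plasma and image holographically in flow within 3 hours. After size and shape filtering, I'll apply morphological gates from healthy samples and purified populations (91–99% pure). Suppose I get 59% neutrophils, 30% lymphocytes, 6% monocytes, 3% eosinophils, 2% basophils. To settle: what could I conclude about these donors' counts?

Let's put these numbers beside a normal differential. Neutrophils, lymphocytes, monocytes and eosinophils all look ordinary. Basophils usually sit around 0.5–1%, so although one person might reach 2%, that is a surprising average for ten healthy donors.

How much misclassification would we need? If the true share is 0.5%, we need only about 1.5% of the other leukocytes to enter the basophil gate, or one lymphocyte in twenty. That is quite plausible without stains, since basophils overlap other cells in size and optical properties, and water lysis can alter their appearance. Purified populations show us where each type falls, but their purity doesn't tell us what fraction of a gate's events are correct in mixed blood. The same spillover barely dents an abundant class, and duplicates will simply reproduce it.

We could also lose cells selectively during lysis, spinning and filtering. That might shift the proportions somewhat, but enriching basophils two- to fourfold would require losing half to three quarters of everything else while sparing them. Spillover is much likelier.

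We can conclude that the major populations have plausible healthy proportions, but the 2% basophil figure is probably an overcount and is no evidence of basophilia. We should run the same blood on a reference analyser, and check basophils specifically by antibody cytometry, for example as CD123-positive, HLA-DR-negative cells. A basophil-depleted sample would reveal the gate's false-positive floor. These are also only percentages, so counts per microlitre would need a total leukocyte count or calibrated volume and recovery.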